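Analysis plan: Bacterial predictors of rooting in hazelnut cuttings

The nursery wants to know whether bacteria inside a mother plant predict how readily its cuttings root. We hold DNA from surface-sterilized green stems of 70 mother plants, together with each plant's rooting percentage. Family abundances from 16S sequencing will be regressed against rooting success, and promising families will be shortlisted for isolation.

The regression requires adequate bacterial counts. With general primers, stem organelles could consume nearly every read, making families appear absent through undersampling.

We will therefore first sequence a pilot with chloroplast-discriminating 799F/1193R primers, excising the bacterial V5–V7 band to remove the longer mitochondrial product. Outcomes vary between laboratories, from negligible host to more than nine reads in ten. Because chloroplast products run alongside bacterial ones, we will judge success from classified reads, calculating f as bacterial reads divided by total reads.

If host reads are scarce, this protocol stands. Otherwise, the first PCR will include 3′ C3-spacer blockers against whichever organelles persist. These will match hazelnut rRNA genes exactly, match bacteria poorly, and melt above the primers. About three extracts will be sequenced with and without blockers, beside a blank, to remeasure f and look for lost families at equal depth. So small a check cannot exclude modest bias.

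All plants will then receive one protocol and at least D/f filtered reads, using the lowest f and the bacterial depth D where rarefaction flattens. Modelling will follow.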